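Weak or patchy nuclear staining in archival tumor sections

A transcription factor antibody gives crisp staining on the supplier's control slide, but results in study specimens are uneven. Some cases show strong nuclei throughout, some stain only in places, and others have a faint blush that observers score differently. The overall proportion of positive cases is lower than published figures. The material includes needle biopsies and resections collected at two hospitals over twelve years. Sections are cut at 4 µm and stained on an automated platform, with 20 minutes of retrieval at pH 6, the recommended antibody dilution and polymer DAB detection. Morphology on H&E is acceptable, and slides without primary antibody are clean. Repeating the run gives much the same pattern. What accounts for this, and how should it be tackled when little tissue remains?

The likeliest cause is variable fixation, exposed by retrieval that is only just adequate. Supplier controls are usually well fixed and strongly expressing, so they can hide an insensitive assay. Prolonged formalin fixation masks epitopes, while delayed fixation and slow penetration into resections allow antigen to degrade. Next comes antigen loss during storage, especially in precut sections. True tumor heterogeneity is possible, but should be accepted only once these are excluded.

Start with the existing slides, which costs no tissue. Look for normal cells that should express the factor. If they fade along with the tumor, the problem is technical, whereas crisp normal nuclei beside negative tumor suggest real loss. Then sort results by hospital, specimen type, block age and time since cutting. Good biopsies alongside resections with pale centers point to poor fixation, and a decline with age points to storage. Check for acid decalcification too.

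Optimize on spare tissue of similar age from both hospitals, including strong, weak and negative examples, ideally in a small tissue microarray. Compare the current protocol with Tris-EDTA at pH 9 for 20 and 40 minutes, the change most likely to help. If staining remains weak, double the primary incubation or add an amplifying linker, checking that negatives stay clean. Retrieval cannot restore degraded antigen, so persistent failures call for another block or a clone against a different epitope.

Only then cut the study blocks, in one session with minimal trimming, onto charged slides. Stain within a week, with a weakly positive control in each run. For exhausted blocks, negative slides can sometimes be restained, although this needs testing on spare material.

Agree on a nuclear scoring threshold using reference images, and have two observers score blind. Report cases with failed internal controls as uninterpretable, since calling them negative lowers the positive rate. Before comparing with published figures, check which clone and cutoff those studies used.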